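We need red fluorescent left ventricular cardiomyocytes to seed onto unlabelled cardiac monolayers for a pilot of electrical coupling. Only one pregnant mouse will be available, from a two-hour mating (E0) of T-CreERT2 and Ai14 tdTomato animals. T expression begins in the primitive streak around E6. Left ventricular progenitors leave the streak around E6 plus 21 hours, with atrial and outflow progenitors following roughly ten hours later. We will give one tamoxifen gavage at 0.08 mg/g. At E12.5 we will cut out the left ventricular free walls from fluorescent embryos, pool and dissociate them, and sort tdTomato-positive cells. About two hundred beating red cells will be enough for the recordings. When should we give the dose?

Your left ventricular progenitors leave the streak at about E6 plus 21 hours and then turn T down, so active drug has to reach them before that. Gavaged tamoxifen needs several hours to be absorbed and converted, and recombination should build over roughly half a day and continue for a day or more. That points to dosing early on E6.

If that left you without usable cells, what would have happened? The tempting explanation is that lingering tamoxifen also labelled the atrial and outflow progenitors ten hours later. It probably will, but you are cutting out the left ventricular free wall, so the dissection supplies the chamber identity. Red cells elsewhere cost you nothing, and dosing a day earlier to avoid them would risk the drug fading before it was needed.

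Too little recombination would be the likelier cause of failure. However, this is a substantial dose, Ai14 recombines readily, and each E12.5 free wall should contain thousands of myocytes. Even with only part of the litter carrying both alleles, modest labelling and heavy sorting losses, pooling should leave well over two hundred. Some red cells will be endocardial or epicardial, but you will be choosing beating cells for the recordings.

Losing the only pregnancy would hurt, and early tamoxifen does carry that risk. Still, a single dose with collection at E12.5 avoids the problems of delivery, and reducing it would trade away labelling for an uncertain benefit. Littermates will differ in stage despite the short mating, but the long exposure should cover that spread.

Give the gavage at about E6 plus 8 hours, counted from the mating, which is thirteen hours before your progenitors leave. At dissection, trim well clear of the atrioventricular canal and outflow tract, since those may be red too. Provided the pregnancy holds, I am fairly confident you will have enough cells, and a couple of hours either way should matter little.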